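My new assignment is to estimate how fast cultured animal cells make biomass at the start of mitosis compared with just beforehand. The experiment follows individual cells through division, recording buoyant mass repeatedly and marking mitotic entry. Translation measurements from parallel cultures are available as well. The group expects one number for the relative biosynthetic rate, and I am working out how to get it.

Dividing one slope by the other would count everything a cell takes up as something it made. Mitotic cells swell by roughly 10–20%, and although water is almost weightless in medium, its accompanying solutes are not. A cell doubling in nine hours gains about 2% in 15 minutes, so just 0.3% of extra mass inflates the rate by about 15%. A simultaneous rise in translation would not exclude that.

I therefore need traces with swelling blocked. I'll compare vehicle with continuous EIPA, starting at 10 µM one to four hours before mitosis, and settle on a dose that suppresses swelling without slowing G2 growth. Each cell's ratio will be its slope over mean mass for the first 15 mitotic minutes, divided by the same quantity for G2's final 30 minutes.

The inhibited ratio is my better estimate, provided O-propargyl-puromycin labelling shows that EIPA leaves translation alone. Otherwise I cannot disentangle the two. Support for this approach is limited and some cells show no rise, so I won't borrow a fixed correction.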